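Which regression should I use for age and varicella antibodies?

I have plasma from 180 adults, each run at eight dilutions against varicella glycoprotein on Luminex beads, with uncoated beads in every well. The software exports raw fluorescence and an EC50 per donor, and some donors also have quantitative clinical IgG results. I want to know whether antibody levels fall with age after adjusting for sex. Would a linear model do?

Best answer: Probably, but settle your outcome variable first. Overlay the unscaled curves, because donors can level off at heights that are orders of magnitude apart. That height can reflect antibody level, yet EC50 only locates each curve's own midpoint, so it could hide an age effect. If the plateaus differ widely, model the area under the background-subtracted curve over one common log-dilution range, or log(antigen-bead signal / uncoated-bead signal) at 1/100, even where that looks saturated. Platforms may differ, so check which readout tracks your clinical results by Spearman correlation.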